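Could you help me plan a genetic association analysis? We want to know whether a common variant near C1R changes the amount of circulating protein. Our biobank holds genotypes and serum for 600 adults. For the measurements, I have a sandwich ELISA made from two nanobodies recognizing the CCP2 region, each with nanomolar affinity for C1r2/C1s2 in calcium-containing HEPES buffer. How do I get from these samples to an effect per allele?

Most people would first run the sera in the buffer that worked for binding, then regress the readings on genotype. That could produce a false null, because the assay might barely see C1r. Your affinity data leave out C1q, whereas circulating C1r is mostly inside complete C1, with these epitopes probably covered. Don't count on a predicted dissociation at 1:100 to uncover them.

1. Break up the complex by chelation. Make every serum dilution, starting at 1:100, in PBS supplemented with 5 mM EDTA, 0.5% BSA and 0.05% Tween-20, without calcium. Treat the C1r calibrators likewise, and allow two hours at 37 °C for capture.
2. Validate on spare serum, since this approach has had little testing. EDTA should lift the serum signal without a similar lift for purified C1r. Confirm that higher EDTA gives no further increase, that dilutions agree after correction, and that C1s and C1r-depleted serum give background readings.
3. Only then measure the cohort, randomizing samples across plates. Regress log concentration on allele count, adjusting for age, sex, ancestry and plate.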